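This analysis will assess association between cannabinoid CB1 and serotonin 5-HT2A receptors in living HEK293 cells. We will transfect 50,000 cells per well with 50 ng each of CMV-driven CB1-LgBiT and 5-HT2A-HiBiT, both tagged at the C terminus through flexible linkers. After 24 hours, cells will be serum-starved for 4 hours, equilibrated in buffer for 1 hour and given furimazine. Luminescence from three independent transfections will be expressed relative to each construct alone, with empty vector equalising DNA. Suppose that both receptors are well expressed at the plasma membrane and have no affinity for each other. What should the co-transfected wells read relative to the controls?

If I imagine this experiment wrongly reporting a receptor complex, with every control looking fine, where did it go astray? CB1-LgBiT alone would be nearly dark, and 5-HT2A-HiBiT alone would give only background. Neither control contains both fragments, so neither can show what the fragments do when they meet.

That brings me to the tag. HiBiT binds LgBiT spontaneously, with a dissociation constant of roughly 1 nM. SmBiT, the peptide intended for interaction assays, binds at roughly 190 µM, so it depends much more on its fusion partner to bring it close. Could anything keep HiBiT and LgBiT apart here? Both C termini face the cytosol, the linkers are flexible, and CMV expression puts plenty of each receptor in the same membranes. With more than a day to diffuse and collide, they should complement extensively, and the tags will themselves tether the receptors together. Serum starvation and equilibration will not undo that.

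So I expect the co-transfected wells to read far above either construct alone, roughly a hundredfold or more, even though the receptors have no affinity for each other. That signal would show co-expression and accessible tags, but would not establish association. I would replace HiBiT with SmBiT, reduce expression with less DNA or a weaker promoter, and compare against an unrelated membrane protein carrying the same cytosolic tag at matched surface levels. A titration and competition with untagged receptor would then help separate specific association from crowding.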